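A chemist screening crude compounds against proteins would take it for granted that quenching leftover reagent can only help. I've been reading that the quencher, hydroxylamine, follows the compounds into the assay and can abolish some proteins' mass spectrometry signals, perhaps by destabilising them. Even close relatives differ in tolerance. I take from this that a remnant of one step can disable the thing being watched in the next.

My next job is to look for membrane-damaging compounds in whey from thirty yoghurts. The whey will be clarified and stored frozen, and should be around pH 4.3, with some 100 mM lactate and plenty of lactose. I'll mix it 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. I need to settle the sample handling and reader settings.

I too will be carrying the remains of an earlier process into a measurement that depends on one protein. Fermentation is my earlier step, lactic acid my remnant, and pHluorin2 the protein whose signal is at risk. I can't leave the acid out as one could a quencher. Worse, a ruined signal will still yield a ratio, so I could misjudge a yoghurt without noticing.

Culture supernatants with this much acid and lactate can dim pHluorin2 and erase both excitation peaks despite the MES, giving false negatives or positives. The reason is unknown. For whey I only suspect it, so I'll compare excitation scans using raw and neutralised portions, subtracting cell-free blanks. If I'm right, only the neutralised ones should keep both peaks.

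For the screen, I'll adjust the whey to pH 6.2 with NaOH, incubate for 30 minutes, and read 520 nm emission at 400, 440 and 480 nm excitation. I'll calculate 400/480 ratios only where the 440 value sits below the mean of the other two, rechecking pH and repeating elsewhere.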